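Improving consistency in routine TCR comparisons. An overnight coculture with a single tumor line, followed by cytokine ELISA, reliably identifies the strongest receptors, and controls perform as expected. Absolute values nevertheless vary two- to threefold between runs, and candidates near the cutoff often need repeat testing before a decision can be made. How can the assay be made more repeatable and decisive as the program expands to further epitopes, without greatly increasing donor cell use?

Score each candidate relative to a reference TCR on the same plate. Two- to threefold shifts in absolute cytokine are normal, and much of that cancels in a ratio.

1. Include a strong reference, an irrelevant TCR and a receptor near your cutoff, all made in the same donor batch as the candidates.
2. Freeze single-use target and effector aliquots, and fix the recovery time, serum lot and coculture duration.
3. Equalize receptor-positive and total T cell numbers using untransduced cells, since transduction differences can reorder close candidates.
4. Replace the single condition with a short titration, such as 20,000, 7,000 and 2,000 receptor-positive cells against 20,000 targets in duplicate. That takes under 60,000 per candidate, and comparing curves exposes saturation.
5. Put an aliquot of pooled supernatant on every ELISA plate to separate ELISA drift from biological variation.
6. Use repeat data to set advance, reject and borderline bands on the log ratio. Give borderline candidates one predefined tiebreaker, such as a second donor with a second tumor line.

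Your line may present too little of a new epitope, even from the same protein, making useful receptors look negative. For each new epitope, pilot a few peptide-sensitive candidates on it and on an unrelated HLA-matched line with high antigen expression. If all fail, try raising expression and changing cell background before rejecting them. Bank a target that is specifically recognized without added peptide, and adopt an early reproducible receptor as its reference.

If donor cells become limiting, triage by peptide titration in CD8-positive, TCR-knockout reporter Jurkats. Before changing anything, try normalizing past runs to your existing positive control to see how much variation disappears.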